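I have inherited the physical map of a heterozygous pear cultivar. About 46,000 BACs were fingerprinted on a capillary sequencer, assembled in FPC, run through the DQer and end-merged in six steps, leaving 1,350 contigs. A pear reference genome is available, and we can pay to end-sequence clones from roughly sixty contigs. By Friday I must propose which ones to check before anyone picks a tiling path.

My instinct is to choose the loosest merges. But the DQer only retries contigs at stricter cutoffs, so a false join with strong band sharing can survive from the first build, questionable (Q) clones included. A merge audit would never reach it.

So I will divide Q clones by total clones for every contig and rank them, starting above about 20%, or twice our average. Tiny contigs with one Q hardly count. Contigs with conflicting linkage groups go on the list too, Q-rich ones first, and I will save places for late merges and random low-Q contigs.

Then I will align repeat-masked ends from along each contig, keeping unique, consistently oriented pairs within about twice our mean insert length. At least two clones on each of two chromosomes means a chimera, and distant clusters on one chromosome also need attention. A lone dissenter just gets removed. Most chimeras may withstand a stricter rebuild, so I should expect to split by hand at the anchors.

The threshold has thin support and labs report mixed results. I will compare confirmation rates in my high-Q and random picks, and never cut on Q alone.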